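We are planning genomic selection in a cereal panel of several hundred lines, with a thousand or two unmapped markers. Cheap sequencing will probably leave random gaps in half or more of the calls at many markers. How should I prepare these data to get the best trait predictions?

Keep every marker with up to about 70% missing and impute by random forest, even if it recovers masked calls poorly. Starting from marker means, repeatedly predict each marker's gaps from the other markers, leaving phenotypes out and values unrounded.

Judging the imputer by recovery would mislead you, because its predictive advantage over means is largest with heavy missingness, where recovery is weakest. That advantage varies with panel and trait and can be small. Means would suffice if no marker lacked more than about 20% of its calls. Yours will be far beyond that, so use the forest.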